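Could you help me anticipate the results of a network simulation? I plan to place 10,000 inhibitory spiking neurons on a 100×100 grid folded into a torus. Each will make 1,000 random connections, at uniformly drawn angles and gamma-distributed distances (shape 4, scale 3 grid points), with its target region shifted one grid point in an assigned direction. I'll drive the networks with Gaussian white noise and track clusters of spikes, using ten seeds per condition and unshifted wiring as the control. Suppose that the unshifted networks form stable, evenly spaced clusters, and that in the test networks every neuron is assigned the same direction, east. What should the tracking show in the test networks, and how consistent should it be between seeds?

The clusters should keep roughly their regular spacing and drift steadily east together, wrapping around the torus. Direction and speed should be similar across seeds, although starting positions and the orientation of the pattern will vary.

Your distance distribution makes each neuron inhibit a ring while largely sparing its nearest neighbours. With symmetric wiring, a cluster sits in its own spared zone. Shifting the ring east moves that zone east, so cells at the eastern edge are released while those at the western edge are suppressed.

A shift of one grid point might seem easily lost among connections averaging 12 points in length. However, their spread along each axis is about 9.5 points, so with 1,000 connections the centre of a neuron's targets is uncertain by only about 0.3 points. Virtually every neuron therefore projects eastward on average, and the independent errors shrink further across the dozens of neurons in a cluster.

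Tracking should show nearly straight, parallel eastward paths in all ten seeds, while control clusters jitter without consistent displacement.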